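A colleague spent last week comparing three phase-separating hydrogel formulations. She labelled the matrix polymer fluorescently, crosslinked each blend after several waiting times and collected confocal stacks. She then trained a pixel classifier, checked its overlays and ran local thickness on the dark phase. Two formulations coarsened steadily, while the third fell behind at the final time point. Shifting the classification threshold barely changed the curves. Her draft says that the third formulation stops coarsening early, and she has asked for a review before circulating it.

Page through the pore interiors for isolated bright droplets, and count any you confirm as pore space before comparing diameters. Start with the third formulation's final stacks, then inspect every condition.

Coarsening can strand matrix inside the pores of just one blend. Local thickness fits spheres that must avoid every matrix voxel, so a central droplet of diameter d shrinks the largest sphere in a round pore of diameter D to (D − d)/2. Off-centre droplets do less harm. Her overlays and threshold test cannot rule this out, because the droplets really are matrix.

The rest of the reanalysis should go as follows.

1. Compensate for dimming with depth, segment again and save that mask for phase fractions.
2. Find the matrix components wholly surrounded by pore space in 3D. Filling individual slices would erase real struts. Judge components touching the stack edge by eye.
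3. Convert confirmed islands to pore in a duplicate mask, and note their volume fraction.
4. Calculate calibrated diameters from both masks for all samples. Specify whether the figure is mean local thickness, which is volume-weighted, or twice the maximum distance, which is the largest inscribed diameter.
5. Measure across pores by hand, ignoring droplets. Include clean stacks to reveal any offset between methods. This check matters because island filling has geometric support but little experimental validation. Wherever droplets and walls are inseparable, give manual values labelled as such.
6. Check that the pores fit within the stack depth. Otherwise, acquire deeper stacks or use in-plane widths for everything.
7. Replot diameter against waiting time for each formulation.

If the third curve now joins the others, inclusions explain the gap and the claim should be withdrawn. Her uncorrected analysis is appropriate if the pores prove empty, or if she wants the clearance around fixed obstacles.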